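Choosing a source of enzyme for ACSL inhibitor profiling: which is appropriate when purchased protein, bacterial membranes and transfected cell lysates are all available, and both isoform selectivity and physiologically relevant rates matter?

Use transfected cell lysates, ideally their membrane fraction, because they provide mammalian lipids and modifications. Express each isoform in the same host, untagged or with a validated N-terminal tag, since C-terminal tags can greatly reduce activity per enzyme. This may not hold for every isoform, so check tagged constructs against untagged. Aim for at least fivefold activity over empty vector, subtract that background at every inhibitor concentration, and normalize rates by calibrated immunoblot.

Bacterial membranes from a fadD deletion strain are better when endogenous activity obscures selectivity. Purchased protein suits binding studies or confirming direct inhibition, provided it is demonstrably active. Check its tag position too, since measurable activity does not guarantee native rates.

Keep substrates near each isoform's Km and match total membrane, BSA and detergent, which sequester lipophilic inhibitors. Include triacsin C as a reference for ACSL1, ACSL3 and ACSL4, and confirm key rates and hits in native tissue membranes or intact cells.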